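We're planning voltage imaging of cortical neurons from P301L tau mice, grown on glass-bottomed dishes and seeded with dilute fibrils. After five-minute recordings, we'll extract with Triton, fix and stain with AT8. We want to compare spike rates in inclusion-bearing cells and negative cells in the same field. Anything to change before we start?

Best answer: Look at how a cell becomes "negative": you dissolve part of it away and inspect the remainder. Whatever is loosely bound can disappear along with the intended target. Ribosome researchers meet this when EDTA, added to separate subunits, also releases proteins that really belong to them.

Your Triton could clear early phospho-tau while sparing inclusions. Should those cleared cells also fire abnormally, a real effect would look weak or absent.

Extraction can mask widespread seed-induced AT8 staining in P301S transgenic neurons. Labs don't all agree, and yours is another line, so find out with seeded and unseeded dishes fixed in 4% paraformaldehyde before permeabilising. A clear AT8 difference means you should classify unextracted cells, giving early pathology its own group. Strong staining in both means using MC1, pFTAA or extraction, without that group. Also record unseeded P301L dishes, and check that your negative cells fire like them.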